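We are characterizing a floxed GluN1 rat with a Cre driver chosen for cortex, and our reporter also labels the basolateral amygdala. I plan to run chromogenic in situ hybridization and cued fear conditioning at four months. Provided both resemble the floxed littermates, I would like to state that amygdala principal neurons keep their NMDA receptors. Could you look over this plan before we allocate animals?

Reserve some four-month-old rats for slices. In adult CA1 of one mouse line, nearly normal staining with one probe, and normal memory, coexist with undetectable spontaneous NMDA currents in around half the pyramidal neurons. Whether rat amygdala behaves similarly is unknown, so measure its own fraction.

I recommend cell-by-cell scoring, though nobody has benchmarked it against an independent single-cell deletion assay. Working blind, patch principal neurons from several rats per genotype at −77 mV. Use magnesium-free solution with 15 µM glycine, 12.5 µM gabazine, 1 µM CGP55845 and 100 µM ZD7288. Apply 20 µM NBQX to cells with clear spontaneous events. Silence scores negative, while surviving slow events that 50 µM D-AP5 removes score positive.

Before D-AP5, also evoke responses with and without NBQX. In negative cells, an AMPA response without the littermates' NMDA response supports loss. Rely on evoked currents if many control cells score negative.

If nearly every cell is positive, give an upper limit on the negative fraction. If only mutants have many negatives, report their proportion and confidence interval, and withdraw the statement.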